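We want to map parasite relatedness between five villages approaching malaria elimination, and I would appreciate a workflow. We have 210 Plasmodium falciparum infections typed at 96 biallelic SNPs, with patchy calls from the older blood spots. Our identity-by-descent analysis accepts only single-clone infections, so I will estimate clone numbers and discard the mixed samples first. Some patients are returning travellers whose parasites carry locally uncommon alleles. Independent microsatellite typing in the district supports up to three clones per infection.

Your map depends on which samples survive that filter. If you run THE REAL McCOIL's categorical method with a generous maxCOI, it can label single-clone infections as highly mixed even when they have no heterozygous calls. Samples rich in missing or minor-allele calls are most exposed, so you could discard the old spots and the travellers, losing the links you want to find.

Set maxCOI to 3, as your microsatellites support, with M0 = 2. Before discarding anything, tabulate each sample's missing, heterozygous and homozygous minor-allele fractions. For a sample assigned m clones, compare its observed heterozygosity with the average of 1 − p^m − (1 − p)^m over its called loci, where p is the allele frequency. This expectation assumes unrelated clones.

The evidence for tighter caps comes from simulations, so repeat the fit with caps of 6 and 15 and another starting value, and compare the single-clone lists. Treat homozygous samples that jump as artifacts, and allow more clones where heterozygosity supports them. Then calculate relatedness, checking whether any village connections depend on the disputed samples.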